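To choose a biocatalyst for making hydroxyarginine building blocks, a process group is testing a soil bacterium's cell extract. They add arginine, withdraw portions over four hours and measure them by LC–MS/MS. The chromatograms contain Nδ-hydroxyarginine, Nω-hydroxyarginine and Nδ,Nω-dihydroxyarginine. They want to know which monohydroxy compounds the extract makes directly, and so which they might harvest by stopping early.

Each peak records everything that happened between adding substrate and injecting the sample. Enzymes install hydroxyls, but dihydroxyarginine can also lose one spontaneously, even after quenching. Losing the first-installed hydroxyl creates an isomer that need never have come directly from arginine. Reading peaks as enzyme products thus undercounts double hydroxylation, and an extract-free blank, lacking dihydroxyarginine, gives no warning.

Let D be the dihydroxy concentration and M that of one monohydroxy isomer. Assume D decays with first-order constant k, and a fraction f becomes M. Then dM/dt = v + f·k·D, where v is net enzymatic formation. Removing protein sets v to zero, which leads to the procedure.

1. Quench fresh portions, remove protein, add an internal standard and inject after a brief, constant interval.
2. Calibrate the responses, and distinguish coeluting isomers with fragments confirmed against standards.
3. Store those same supernatants at room temperature and rerun them after hours, a day and a week. This is the decisive step, because any M that increases as D declines has a source needing no enzyme.
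4. Fit the stored samples to D(t) = D₀exp(−kt). For each isomer, calculate f as M gained divided by D lost.
5. Integrate the second term of the rate equation. Breakdown supplies about f·k·∫D dt, where the integral is the area under the D curve across incubation and handling. If fresh M is near this estimate, breakdown could explain it. A clear excess points to another source.
6. Offer each isomer to the extract to see which becomes D. Also sample early, since a breakdown product should trail D.

The estimate is rough because decay may differ before quenching. Evidence for this reversion is also limited, and some enzymes do hydroxylate Nω directly, so the extract needs its own test. Plan an early harvest only for an isomer whose direct formation survives these checks.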